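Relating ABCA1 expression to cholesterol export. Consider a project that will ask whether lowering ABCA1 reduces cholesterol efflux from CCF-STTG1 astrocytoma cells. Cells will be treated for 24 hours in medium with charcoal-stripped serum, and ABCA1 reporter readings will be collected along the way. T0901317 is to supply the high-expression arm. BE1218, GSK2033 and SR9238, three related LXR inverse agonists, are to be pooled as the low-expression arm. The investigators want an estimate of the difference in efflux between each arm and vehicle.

The detail that matters is the presence of BE1218 in the low arm. In these cells and this medium it partially activates the ABCA1 reporter, whereas GSK2033 and SR9238 drive it below vehicle. A common biphenyl sulfone scaffold and published label do not ensure a common direction. If the endogenous gene follows the reporter, the pooled arm would mix raised and lowered expression, and a diluted efflux effect could be misread as evidence that ABCA1 matters little. The arms should therefore be built from measurements.

First, obtain a reporter concentration-response curve for each ligand in the cells and medium intended for the efflux work. Express the readings as 100 × (compound − vehicle)/(T0901317 maximum − vehicle). A positive plateau short of 100 denotes a partial agonist, and negative values denote a suppressor. Choose working concentrations from these curves.

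Second, gather supporting evidence by measuring SRC1 recruitment to each LXR isoform with TR-FRET. Agonist potency at LXRβ tracks reporter potency well, but efficacy must come from cells, since BE1218 recruits fully while inducing only partially. Retest non-recruiters at LXRβ against 3 µM 24-hydroxycholesterol to reveal antagonism. GSK2033 and SR9238 block recruitment in that test, and may lower the cellular signal by opposing endogenous sterols. Corepressor binding cannot sort the ligands, because SR9238 displaces corepressors just as strong agonists do.

Third, and most important for efflux, check the gene itself, since the reporter's directions are not established for endogenous ABCA1. Treat triplicate wells for 24 hours with vehicle, T0901317 and each ligand at its working concentration. Measure ABCA1 mRNA and viability, and accept the run if T0901317 induces the transcript and the cells remain viable.

Finally, fix the arms before collecting any efflux data. Admit to the low arm only ligands that reduce ABCA1 mRNA below vehicle, treat any that raise it as inducers, and estimate the efflux differences using those groups.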